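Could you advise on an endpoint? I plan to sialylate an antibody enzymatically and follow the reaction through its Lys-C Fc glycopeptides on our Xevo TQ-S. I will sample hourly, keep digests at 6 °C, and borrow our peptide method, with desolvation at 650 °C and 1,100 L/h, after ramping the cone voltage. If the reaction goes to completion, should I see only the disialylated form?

Your product has to survive some rough handling before it is counted. Conditions chosen for one purpose can also remove a loosely held group, making a finished product look unfinished. In synthesis, the hydrochloric acid used to unmask an electron-rich aromatic compound can also take off its bromine, probably by running the earlier bromination backwards.

Your ion source may similarly undo the enzyme's work. Even a complete reaction could show monosialylated signal, and you might waste enzyme and days chasing a plateau created in the instrument. How much you would see has to be measured.

On the TQ-S, this loss can be indifferent to cone voltage and source offset, so your ramp could be flat while it continues. It responds instead to desolvation temperature, gas flow and, more mildly, capillary voltage, probably because the damage happens in the drying spray. Before starting the time course, inject pure disialylated glycopeptide. Record its area, P, and the monosialylated area at the same retention time, D. Change the three settings in combination, working from 350–450 °C, 400 L/h and 3 kV, and run your samples where D/(D + P) is lowest with enough signal to spare.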